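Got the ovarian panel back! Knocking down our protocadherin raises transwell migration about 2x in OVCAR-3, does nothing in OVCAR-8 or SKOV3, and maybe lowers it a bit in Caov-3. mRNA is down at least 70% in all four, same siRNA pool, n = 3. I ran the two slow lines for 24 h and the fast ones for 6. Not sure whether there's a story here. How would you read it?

I'd read it as a possible OVCAR-3 effect, with no evidence yet that this protocadherin generally restrains migration. One responder with one pool could be off-target, and I'd treat Caov-3 as unchanged unless the dip shows up in every run.

Real context dependence is plausible, though. OVCAR-3 is fairly epithelial, while OVCAR-8 and SKOV3 are more mesenchymal and may have little adhesion-based restraint left to lose. They may also express very little of your protein, and 70% off almost nothing won't do much. Compare baseline Ct values now, then blot all four lines at the time of the assay, since protein can outlast its mRNA.

The other issue is timing. Assuming OVCAR-3 and Caov-3 are your slow lines, both apparent changes come from the 24 h assays, where growth and survival matter more. Growth alone is unlikely to double OVCAR-3 counts in a day, but modest toxicity could easily explain Caov-3. Plate some of each suspension alongside the inserts and count viable cells at the endpoint. Also look at the fast lines' control membranes. If they're crowded, repeat at 3 to 4 h, as you could be missing an increase.

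If you seeded straight over attractant, the fast controls may also have crossed before rebuilding contacts, hiding any restraint. To check, seed densely enough for cells to touch, leave them 12 h with serum-free medium on both sides, then move the inserts over attractant. These lines may not form junctions, so stain a spare control insert for α-catenin or your protocadherin at cell borders.

The deciding experiment is OVCAR-3 with the pool's siRNAs tested individually at around 10 nM, ideally with an independent one too. If at least two lower the protein and raise migration without changing cell number, go on to an siRNA-resistant rescue and another epithelial line with good expression, such as OVCAR-4. Overexpression in a low-expressing fast line would test the converse. If only one siRNA does it despite similar knockdown by the others, it's probably off-target, and I'd stop there.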